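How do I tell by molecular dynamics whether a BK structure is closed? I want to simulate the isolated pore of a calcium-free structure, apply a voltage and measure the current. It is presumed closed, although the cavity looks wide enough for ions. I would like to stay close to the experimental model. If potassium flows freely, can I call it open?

You cannot if you stay close to the model by restraining its backbone. For the Aplysia BK pore domain with CHARMM36m, restraining the inner helices makes the calcium-free structure conduct like an open one. The restraints stop the helices from drawing slightly together and rotating hydrophobic side chains into the cavity. Let that happen, and most of the cavity water goes, along with about nine tenths of the current. An open structure still conducts when you let it go.

Here is how to set it up.

1. Build your test pore and a known open pore, and treat them identically.
2. In both cavities, add dummy atoms that weakly repel only lipid tail carbons, and keep them for every stage. Lipids sometimes wander in and dry an open pore or disrupt a closed one. Excluding them also hides any real part they play in gating.
3. Restrain the backbone for the first 50 ns, so that water and lipids settle before the protein moves.
4. Remove the restraints and run 200 ns without voltage. This is the decisive step. A shift of about 0.2 nm RMSD is expected and is no reason to put them back.
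5. Still unrestrained, run ten replicas of at least 0.5 µs each at 300 mV with 1 M potassium.
6. Calculate current as net charge transferred divided by time, and count cavity waters. Compare both with the open control, since a pore that hardly conducts is not completely dry.

Drying in your runs will not prove that the real channel shuts that way, as the force field or the missing sensor domains could be behind the compaction.

Restrained production runs are appropriate for asking whether the deposited coordinates themselves conduct, or for fixing a pore width. You are asking which state the structure represents, so answer from the released runs.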